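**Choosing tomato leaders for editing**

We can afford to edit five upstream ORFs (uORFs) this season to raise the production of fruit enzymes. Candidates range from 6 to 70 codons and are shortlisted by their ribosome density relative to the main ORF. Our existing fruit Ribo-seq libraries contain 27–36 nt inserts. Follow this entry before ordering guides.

1. Prepare libraries spanning 20–38 nt, because the old window discards 21–25 nt footprints, which occur even with cycloheximide.
2. Confirm that the short reads are periodic, to establish their ribosomal origin.
3. Rank candidates on combined short and long reads per codon, relative to the main ORF. Short footprints can concentrate near starts, so omitting them probably undersells the shortest uORFs.
4. Compare with the long-only ranking before ordering. Labs' findings are mixed and this bias has not been tested directly, so our shortlist may barely change.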